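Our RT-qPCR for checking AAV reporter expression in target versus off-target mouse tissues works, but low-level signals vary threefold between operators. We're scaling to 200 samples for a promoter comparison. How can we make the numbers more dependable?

My best bet is that operators carry over different amounts of vector DNA, which matters most where real expression is low. Have two operators extract the same weak and strong homogenates, then run everything on one plate, with and without reverse transcriptase.

If no-RT signals fall within about five cycles of the samples, add an in-solution DNase digestion, since on-column treatment often leaves AAV DNA behind. An assay spanning a splice junction also helps if your cassette has an intron.

If those controls are clean but replicate wells scatter above roughly Cq 32, you have too few copies. Add more cDNA and run triplicates, checking a fivefold dilution for inhibition. If wells agree but operators differ, swap their RNAs before reverse transcription to separate extraction from RT effects. Signal in uninjected tissue suggests carryover, so handle weak tissues first with clean tools.

For the full study, fix the sampled region, RNA input (say 500 ng) and reagent lots. Balance promoters across operators and plates, include a shared calibrator RNA in every RT batch, and normalize to two or three validated reference genes. Measure vector genomes too, to separate delivery from promoter activity.

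Set a quantification limit from a dilution series beforehand and report weaker samples as below it, using digital PCR for any that would decide the promoter choice.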